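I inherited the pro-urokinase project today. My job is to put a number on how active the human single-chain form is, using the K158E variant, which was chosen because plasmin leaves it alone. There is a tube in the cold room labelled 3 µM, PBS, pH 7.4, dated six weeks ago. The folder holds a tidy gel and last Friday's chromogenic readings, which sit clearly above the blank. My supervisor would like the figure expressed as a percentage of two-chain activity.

A zymogen's measured rate includes every activated molecule in the tube, and one in a hundred would dominate mine while barely showing on a gel. Can I rule that out? I cannot, because resisting plasmin does not make the bond after residue 158 uncuttable. Urokinase appears to open it slowly, even in the cold. Friday's readings may mostly reflect six weeks of storage.

So I need new protein. I will measure some on the day dialysis finishes and put the rest straight into PBS with 10 mM benzamidine. That will also inhibit my assay, so each working aliquot must go over a size exclusion column and directly into the reaction, with nothing saved. I will use 100 nM protein and 50 µM substrate at 37 °C, with a blank, a two-chain standard, and reduced and unreduced gels.

The case for mutant self-cleavage is not airtight, and I don't know how long benzamidine holds. I will therefore plot percent activity against age and start over if it rises beyond my replicate scatter. If fresh protein matches the blank, my supervisor gets an upper limit.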